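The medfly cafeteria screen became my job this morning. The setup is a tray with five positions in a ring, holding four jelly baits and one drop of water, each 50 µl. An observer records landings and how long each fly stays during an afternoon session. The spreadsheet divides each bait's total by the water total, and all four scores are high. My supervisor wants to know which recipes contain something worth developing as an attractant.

I should give each jelly its own two-choice test against plain agar, and add cages offering agar against water. All four scores share a denominator that may be far too small. Flies can land and stay on a moist mound with no nutritional value, sometimes about as readily as on bait, so these recipes might score well simply for being jellies.

For the blank I'll dissolve agar in water alone, starting between 1 and 2%, and set 50 µl drops. An afternoon without flies will tell me whether they keep a shape and size like the baits. Positions will be randomised, with drinking water available separately.

Correcting the old spreadsheet with a single agar-to-water factor is tempting, but agar's traffic changes with whatever sits nearby. I need direct bait-to-agar ratios and confidence intervals, with cages as replicates and landings kept apart from residence time.

I can't assume the effect's size in medflies, which is why the agar and water cages matter. Any recipe that fails to beat agar remains unproven as an attractant, though it might still encourage feeding.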